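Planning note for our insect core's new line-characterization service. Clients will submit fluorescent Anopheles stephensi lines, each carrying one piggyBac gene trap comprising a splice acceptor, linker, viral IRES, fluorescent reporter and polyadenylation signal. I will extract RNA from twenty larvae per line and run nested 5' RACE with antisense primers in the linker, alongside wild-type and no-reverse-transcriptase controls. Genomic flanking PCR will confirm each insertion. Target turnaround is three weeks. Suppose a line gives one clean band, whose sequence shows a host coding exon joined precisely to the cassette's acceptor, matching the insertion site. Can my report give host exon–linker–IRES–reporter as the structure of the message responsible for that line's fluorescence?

Your controls deal with the ordinary artifacts. A precise exon–acceptor junction is unlikely to come from genomic DNA or template switching, especially when it matches the insertion site and is absent from both controls. That spliced RNA almost certainly exists. Nested PCR can make a clean band from a rare transcript, however, so it need not be the main cassette message.

The primer position matters more. RACE from the linker reads only toward the 5' end, leaving everything downstream inferred from the construct map. The IRES passes through the nucleus as several hundred bases of pre-mRNA, and if it comes from a cytoplasmic RNA virus, it has faced no selection against splice sites. A host donor could join a cryptic acceptor within it, removing the linker and producing a cap-translated reporter or an in-frame fusion. IRES DNA can also act as a cryptic promoter. Neither product would contain your primer sites, so you would still see one clean band.

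Fluorescence does not exclude these routes. Viral IRES activity depends strongly on the host, and if yours is weak in mosquitoes, choosing fluorescent lines would enrich for insertions that bypass it. The message you detected could then be real but barely translated.

I would therefore move the RACE primers, including any gene-specific reverse transcription primer, into the reporter and sequence every product through to the host exon. Use a thermostable reverse transcriptase so that IRES structure does not favor shortened products. This should fit within three weeks, and finding only the intact form would reasonably support your proposed structure.

With linker primers alone, there is a real risk of crediting the wrong message, and your report should claim only that the host exon splices to the cassette acceptor.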